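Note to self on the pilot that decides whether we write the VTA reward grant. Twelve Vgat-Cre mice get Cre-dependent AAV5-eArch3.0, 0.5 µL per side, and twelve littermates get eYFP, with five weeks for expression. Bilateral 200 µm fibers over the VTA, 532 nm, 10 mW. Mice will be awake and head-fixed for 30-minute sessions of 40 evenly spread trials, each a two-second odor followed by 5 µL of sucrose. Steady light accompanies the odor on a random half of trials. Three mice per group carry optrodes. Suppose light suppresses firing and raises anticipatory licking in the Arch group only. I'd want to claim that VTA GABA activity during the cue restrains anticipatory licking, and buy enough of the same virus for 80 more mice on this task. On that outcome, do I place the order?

My first concern would be the light itself, since 10 mW of green light can warm tissue and may be visible to the mouse. But your eYFP littermates get the same illumination, and in your scenario neither their firing nor their licking changes. Light also predicts nothing extra about sucrose, because every trial is rewarded. Heating or a visual cue therefore explains the result poorly.

Next I'd ask whether Arch is doing something other than silencing. Prolonged proton pumping can alter terminal pH and increase spontaneous release, but that is chiefly a concern over minutes. You illuminate for two seconds on 20 trials, just 40 seconds in half an hour, with trials about 45 seconds apart. Rebound firing at light offset is possible, but it would come after the odor period in which anticipatory licking develops. Randomly interleaved trials also keep satiety and slow carryover from lining up with illumination, and the optrodes show directly that firing falls when it should.

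Could the effect come from outside the VTA? Half a microlitre may spread to neighbouring GABA populations, but suppression requires light as well as opsin, and your fibers concentrate that light over the VTA. With suppression recorded there, spread alone is too weak a reason to hold up the project.

Then there is what more licking means. It could reflect greater reward expectation, motivation or motor vigour, and it may or may not involve dopamine disinhibition. Those distinctions would matter if you claimed a particular computation or pathway. You are claiming that VTA GABA activity during the cue restrains anticipatory licking, which holds under any of them, and separating them is work for the grant. Twelve mice per group with a within-animal comparison is a reasonable basis, and the next 80 will use the same virus on the same task, so you are not extrapolating to a different regime.

Yes, on that outcome I'd make the claim as worded and place the order, with high confidence that the pilot supports it.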